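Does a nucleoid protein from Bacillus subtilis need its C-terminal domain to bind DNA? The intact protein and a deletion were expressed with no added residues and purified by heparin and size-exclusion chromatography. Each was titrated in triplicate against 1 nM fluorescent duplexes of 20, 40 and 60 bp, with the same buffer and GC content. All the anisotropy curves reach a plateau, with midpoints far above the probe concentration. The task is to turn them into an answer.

Anisotropy rises because DNA tumbles more slowly with protein attached. The curve therefore reports the affinity of whatever molecule is in the tube, including anything fused to it.

For a fusion protein, the observed KD is the native KD multiplied by a factor due to the tag. That factor can be much larger for a deletion, if the tag covers the surface it has left for binding, and then it fails to cancel in a ratio. These proteins, however, were made with no added residues. There is no such factor and nothing to cleave or move, so the ordinary comparison is valid.

1. Convert the signal to occupancy. Provided binding does not change the dye's brightness, anisotropy A is a weighted average of the free and bound values. The fraction bound is therefore (A − Afree)/(Abound − Afree).

2. Relate occupancy to concentration. The midpoints lie far above 1 nM, so free protein is approximately total protein, P. Simple binding gives fraction bound = P/(KD + P). Fit each replicate and inspect the residuals. If the curves are too steep for this model, use a Hill fit and report the midpoint as an apparent KD.

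3. Calculate R = KD(deletion)/KD(intact) at each length. For small, independent errors, the relative error of R is the square root of the sum of the squared relative errors of the two constants.

4. Read the three ratios separately. A value above one beyond error means that the domain strengthens binding to that duplex. An effect confined to longer DNA is consistent with contacts that need more room.

5. Check oligomeric state before proposing direct contact, since a domain can also help by holding subunits together.

The deletion saturates every probe, so the domain is not required for DNA binding under these conditions. Report that it contributes wherever R is clearly above one.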